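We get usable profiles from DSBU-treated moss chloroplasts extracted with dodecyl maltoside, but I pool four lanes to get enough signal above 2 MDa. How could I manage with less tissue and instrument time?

I'd first try extracting with SDS. Cross-linked chloroplasts resist mild detergents, so dodecyl maltoside releases little above 2 MDa. SDS releases more, while the cross-links hold assemblies together. This applies to Arabidopsis but is uncertain in moss, so split one preparation between the two detergents.

Cross-link with 1 mM DSBU for two hours and extract in 1% SDS for 20 minutes, both at room temperature. Clear at 20,000 g for two minutes and load 20 µg chlorophyll on a large-pore gel, with 0.1% SDS in the cathode buffer and no Coomassie. Include an SDS lane without DSBU, and treat masses as apparent. Judge by MS intensity above 2 MDa, since SDS lanes can stain faintly.

Also compare equal proportions of total extract, supernatant and pellet.

- If protein still pellets, try half and a quarter of your DSBU dose, checking that assemblies survive.
- If extraction is good, reduce peptide losses with small digestion volumes and low-binding tubes, then inject most of each digest.
- To save instrument time, use DIA with 20 to 30 minute gradients. Identifying the cross-linked peptides themselves may still need a pooled, enriched sample.

Then try a mini gel with narrow wells and 30 to 50 µg protein per lane, taking eight to ten slices above 2 MDa and pooling the rest coarsely. You will lose some resolution between neighbouring peaks.

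If one lane remains too weak, concentrate the large assemblies on a sucrose cushion before loading, checking that they stay soluble. Compare the reduced version once with your four-lane pool, and adopt it if known subunits still cluster with adequate peptide coverage, even if peaks shift.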